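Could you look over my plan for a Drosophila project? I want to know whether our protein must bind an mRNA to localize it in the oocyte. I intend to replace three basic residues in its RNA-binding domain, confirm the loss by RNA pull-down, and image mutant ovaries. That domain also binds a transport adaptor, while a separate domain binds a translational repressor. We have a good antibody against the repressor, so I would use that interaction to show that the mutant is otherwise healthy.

An ovary image records the combined effect of every interaction your substitutions disturb, while an RNA pull-down reports on just one. HIV-1 integrase shows why that matters. Its C-terminal domain needs overlapping regions for TAR RNA and the protein INI1. In the isolated domain, K264A/K266A and R269A/K273A weaken both about equally, possibly because the two ligands touch the same residues. Another partner, LEDGF, still binds mutant W235E, which loses both. INI1 therefore has to be tested directly, beside wild type, W235E and the binding-competent W235F.

Your adaptor deserves the same attention, whatever the repressor does. Pull it down in triplicate with equal amounts of full-length mutant and wild type, keeping input below saturation. Add a tolerated substitution and a known adaptor-binding mutant if you have them. If your mutant behaves like wild type while the negative control fails, confirm the association in ovary extracts.

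If adaptor binding falls, try single substitutions for one that spares it. Without that or independent evidence, attribute any mislocalization to the region. Run the adaptor pull-down before you order the flies.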